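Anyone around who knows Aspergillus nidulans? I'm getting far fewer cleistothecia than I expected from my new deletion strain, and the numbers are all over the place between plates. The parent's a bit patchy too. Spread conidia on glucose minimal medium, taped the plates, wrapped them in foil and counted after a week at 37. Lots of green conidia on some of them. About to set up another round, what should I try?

I'd get the parent fruiting evenly before reading much into the deletion. Patchy controls and lots of green conidia suggest that some plates are getting enough air to favour asexual development. In order, I'd work on these:

1. Make the sealing consistent. Pour equal, deep plates, about 30 to 35 ml per 90 mm dish, from one batch. Grow for about 24 hours in the dark, then seal them all identically, wrap in foil and leave them shut.

2. Control the inoculum, since local density affects development. Count fresh conidia and use the same number throughout, starting at around 100,000 per plate. A few ml of top agar gives a more even lawn than spreading.

3. Give them longer. A week can catch a slow strain before it has fruited, so set up separate plates for days 7, 10 and 14.

4. Check the background. Many lab strains carry veA1, which favours conidia and reduces cleistothecia even in darkness. Auxotrophies can also limit fruiting despite decent growth, so supplement fully and use a control with matching markers, especially if you selected with pyrG or argB.

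For the next round, run the parent, two independent deletion isolates if you have them, and a known fertile veA+ strain in triplicate, with their incubator positions mixed. Count cleistothecia per square centimetre at fixed positions under a dissecting scope. Spraying with 70% ethanol at scoring helps expose those buried under conidia. Look for Hülle cells and immature nests too, as these suggest that development has started but is delayed or stalled.

If only the veA+ control does well, suspect the background. If everything is poor, try fresh medium with 2% glucose, or oatmeal agar. If the parent evens out and both deletion isolates remain low at two weeks, you probably have a real phenotype, and it's worth complementing and crushing a few cleistothecia to check for ascospores.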